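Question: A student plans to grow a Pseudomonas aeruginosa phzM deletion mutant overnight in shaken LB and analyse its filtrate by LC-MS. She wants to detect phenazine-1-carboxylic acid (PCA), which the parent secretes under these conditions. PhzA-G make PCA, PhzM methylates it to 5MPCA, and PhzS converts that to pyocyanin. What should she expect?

Model answer: She is seeking an intermediate behind a genetic block, which can disappoint because the block alone doesn't ensure accumulation. That risk arises when one relies on the mutation to reveal a compound not otherwise found in the medium. Thus phzS mutants can, for unknown reasons, yield little 5MPCA, although findings are mixed and need checking by LC-MS. That compound is better obtained from E. coli expressing phzA-G, phzM and late-frameshifted phzS, grown at 30 °C under selection, with 5 mM dithiothreitol added to activate the filtrate further.

Her compound, however, is already secreted by the parent, and its synthesis requires neither PhzM nor PhzS. Nothing depends on trapping the methylated intermediate. She should expect PCA and no pyocyanin, and can grow, filter and analyse the mutant as planned.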